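Anyone finding the stress signal Xbp1 splicing in untreated MC3T3-E1 bone precursor cells might decide that the culture is unhealthy. Yet replating alone switches the signal on for hours, possibly through membrane tension as the cells spread. By the next day it has subsided.

Colony counts can mislead too. Yeast mutants unable to make the sugar trehalose die during ordinary dilution in buffered saline, probably from osmotic shock, so the plates understate how many were alive. In both cases, a preparatory step produces something that is then attributed to the cells.

Exercise.

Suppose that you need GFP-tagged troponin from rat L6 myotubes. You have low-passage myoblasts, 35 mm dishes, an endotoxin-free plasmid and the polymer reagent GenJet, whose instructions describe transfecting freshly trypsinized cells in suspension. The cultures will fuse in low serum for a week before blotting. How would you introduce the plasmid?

Solution. Delivery could involve disturbing cells just before they undertake a demanding task. Cells react quickly to disturbance, and their useful work tends to suffer. Detachment into concentrated polymer corresponds to the replating or dilution above, while fusion is the behaviour being judged. A poor yield could be blamed wrongly on the troponin construct.

Mouse C2C12 myoblasts given GenJet in suspension make few myotubes and little protein, although stress is only the suspected reason. L6 may do likewise. The bone cells simply need time, but here the better starting point is to avoid detachment.

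Grow the myoblasts to about 95% confluence and transfect them in place. Let 2 µg DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes. Replace the culture medium with another 200 µL, just covering the cells, and add the complexes. After 20 minutes at 37°C, add 2 mL growth medium, then rinse and start differentiation 3.5 hours later. Include a suspension dish and an untransfected dish initially, and compare fusion to learn whether L6 shares the sensitivity.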